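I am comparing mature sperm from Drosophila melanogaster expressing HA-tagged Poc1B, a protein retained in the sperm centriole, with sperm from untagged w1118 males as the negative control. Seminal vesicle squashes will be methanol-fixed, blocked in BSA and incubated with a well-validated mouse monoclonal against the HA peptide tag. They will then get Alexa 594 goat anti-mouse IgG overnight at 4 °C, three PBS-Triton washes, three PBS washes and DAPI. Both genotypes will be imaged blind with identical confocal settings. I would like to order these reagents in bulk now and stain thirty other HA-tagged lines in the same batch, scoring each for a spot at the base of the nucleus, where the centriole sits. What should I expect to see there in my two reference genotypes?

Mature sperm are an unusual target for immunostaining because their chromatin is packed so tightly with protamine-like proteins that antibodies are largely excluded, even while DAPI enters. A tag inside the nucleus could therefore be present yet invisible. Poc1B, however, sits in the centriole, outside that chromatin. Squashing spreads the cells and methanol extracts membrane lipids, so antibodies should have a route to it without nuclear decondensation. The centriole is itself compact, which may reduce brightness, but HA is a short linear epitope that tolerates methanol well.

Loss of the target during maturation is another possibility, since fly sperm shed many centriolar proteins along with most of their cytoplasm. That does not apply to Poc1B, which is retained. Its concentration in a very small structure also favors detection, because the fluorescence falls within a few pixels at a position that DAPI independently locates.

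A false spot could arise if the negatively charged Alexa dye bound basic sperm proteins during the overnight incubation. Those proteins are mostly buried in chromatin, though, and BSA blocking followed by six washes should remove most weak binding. Yet the whole screen rests on one spot, so could the antibody itself stick there? The protocol gives no way to predict this, and the answer comes solely from experimental findings in fly sperm. Most goat and donkey IgG secondaries tend to label the base of the mature nucleus without any primary antibody. The mechanism is unknown, and changing the dye is no dependable cure. The untagged control would expose the artifact, but only after thirty lines had been stained and made to look positive. A secondary-only slide of mature sperm would show it beforehand.

A spot is therefore likely in both Poc1B-HA and w1118 sperm, and the bulk order should wait. Use an anti-mouse VHH nanobody or chicken IgY secondary instead. These tend to leave the region unlabeled, although the evidence covers very few conjugates. Scale up once the replacement alone leaves mature sperm blank and the complete stain gives a spot only in the tagged reference.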